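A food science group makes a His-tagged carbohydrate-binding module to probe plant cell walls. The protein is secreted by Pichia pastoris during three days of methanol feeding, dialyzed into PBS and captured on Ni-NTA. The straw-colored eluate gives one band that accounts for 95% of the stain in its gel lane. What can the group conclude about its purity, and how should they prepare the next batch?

Start from what the gel measures:

Gel purity = target band stain / total protein stain.

Anything that is not stained protein enters neither term. Methanol-induced Pichia cultures contain a yellow pigment, so a colored sample can still score 95%. A second measurement is therefore needed: absorbance, where pigment gives a broad peak near 400 nm.

Next, follow the pigment. The resin holds the protein, and the protein holds the pigment, probably through several kinds of interaction. Imidazole competes for nickel and salt screens charges, but neither breaks that association. The wash must release pigment while leaving the protein anchored, which the detergent lauryldimethylamine N-oxide (LDAO) can do and Triton X-100 cannot. The detergent must then leave too.

This gives the following sequence, all in 20 mM Tris, 150 mM NaCl, pH 8.0:

1. Apply 20 column volumes (CV) with 20 mM imidazole.
2. Apply 20 CV with 1% LDAO.
3. Apply 30 CV without additives.
4. Elute with 300 mM imidazole.

Support is limited to nanobodies, so first compare small treated and untreated portions at equal concentration. Require preserved binding and no detectable absorbance at 350–500 nm.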